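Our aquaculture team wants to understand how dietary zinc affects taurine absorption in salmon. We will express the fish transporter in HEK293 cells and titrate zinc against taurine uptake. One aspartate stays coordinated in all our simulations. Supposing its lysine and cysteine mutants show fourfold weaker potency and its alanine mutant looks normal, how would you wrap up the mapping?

I would hold off naming that aspartate. Human dopamine transporter in these cells shows severalfold weaker zinc potency with lysine or cysteine at an alanine-insensitive residue that probably doesn't bind zinc. Allow for the same in salmon, however stable your simulations look.

Results aren't uniform between labs, so check any experimental zinc-bound structure of your transporter: about 2–2.5 Å from aspartate to metal supports coordination, while much more favours nearer residues.

In the meantime, keep the position unassigned, revisit the model, and try alanine at competing candidates, pursuing those that erode high-affinity inhibition.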